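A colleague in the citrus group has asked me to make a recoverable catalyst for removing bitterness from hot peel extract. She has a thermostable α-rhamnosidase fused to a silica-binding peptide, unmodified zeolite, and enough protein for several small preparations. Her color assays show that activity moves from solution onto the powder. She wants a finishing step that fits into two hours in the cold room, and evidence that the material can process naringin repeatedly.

Activity on a washed pellet does not tell me that the enzyme is permanently attached. The peptide withstands buffer, yet its binding remains reversible. Since zeolite lacks amines, glutaraldehyde can only secure the enzymes by joining them to one another. Cold, mild acidity and sparse coverage probably slow this, so the tempting 0.5% could leave something like half the activity removable. Even 3% may fall short. I should expect to need about 10%.

1. I will load each 5 mg of zeolite with about 20 µg of protein and rinse with 50 mM phosphate, pH 6.
2. I will prepare 0.5%, 3% and 10% glutaraldehyde, plus a buffer-only control, allowing 100 µL per pellet. Stock volume is final volume × desired concentration ÷ stock concentration, so I need 2, 12 and 40 µL of 25% stock, topped up with buffer in the hood.
3. The suspensions will rotate at 4 °C for 1.5 hours before three 500 µL washes.
4. An aliquot of each will get three five-minute rounds of 1 M betaine, pH 6, at room temperature. The control must release enzyme for this test to count.
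5. I will assay starting material, eluates and particles. Eluted activity tells me to crosslink more. A reduced total points toward inactivation or hindered diffusion.
6. I will take the lowest dose that stops elution while keeping useful activity into repeated hot naringin reactions. The control comes too, because it could do better in early cycles.

At high doses I expect clumps tens of micrometers across, which will be easier to collect but may slow naringin's access. The basis for 10% is narrow, and her enzyme may behave differently, which is why the series is worthwhile. If she later changes to an aminated carrier or a warmer, longer or more alkaline treatment, I will titrate again.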